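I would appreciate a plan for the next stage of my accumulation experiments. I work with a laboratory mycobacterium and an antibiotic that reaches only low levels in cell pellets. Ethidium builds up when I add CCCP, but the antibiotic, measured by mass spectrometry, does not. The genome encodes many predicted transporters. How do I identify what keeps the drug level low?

Record that result as "no detectable CCCP effect" and leave every transporter family in play. It is easy to infer an ATP-driven pump or no efflux, but a dose that works for ethidium can fail to expose another substrate's export. The supporting evidence is sparse and the cause unsettled, so let genetics decide.

Select transporters whose loss sensitizes cells, and deplete them by inducible CRISPR interference for 18–24 hours. Include a non-targeting guide and family members that do not affect sensitivity.

The essential comparison is between live cells and cells fixed after depletion, using 4% paraformaldehyde for one hour. For each state, compute R = depleted accumulation / undepleted accumulation from normalized drug measurements in independent cultures. Efflux predicts R above one in live cells alone, while an envelope defect predicts it in both. Validate with ethidium after 2% fixation, when a known wall defect should still raise the signal and CCCP should not.

Check permeability separately with calcein AM. Then express guide-resistant active and inactive proteins at similar levels, with the operon partner. If only the active protein lowers drug accumulation, you have support for efflux, though not proof of direct transport.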